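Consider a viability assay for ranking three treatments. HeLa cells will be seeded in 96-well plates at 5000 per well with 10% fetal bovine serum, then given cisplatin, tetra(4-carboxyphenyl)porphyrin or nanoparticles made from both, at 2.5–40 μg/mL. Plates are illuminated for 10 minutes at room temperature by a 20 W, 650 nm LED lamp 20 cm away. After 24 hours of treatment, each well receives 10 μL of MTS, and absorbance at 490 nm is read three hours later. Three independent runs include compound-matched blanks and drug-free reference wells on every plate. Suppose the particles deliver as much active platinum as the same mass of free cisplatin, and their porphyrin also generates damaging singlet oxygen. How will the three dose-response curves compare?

The cisplatin range corresponds to about 8–130 μM, enough to reduce HeLa viability substantially within 24 hours. The particles supply the same active platinum and add singlet oxygen damage, so they should kill more cells at a given mass concentration. Free porphyrin has little dark toxicity, and its weak absorption at 650 nm and limited uptake should make its light-driven effect comparatively modest.

Could the porphyrin's colour distort the ranking? It absorbs somewhat at 490 nm, which would make treated cells appear more viable, but the compound-matched blanks subtract that contribution. The drug-free wells also share the illumination and the ten minutes at room temperature, so normalisation accounts for those conditions.

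The nanoparticle curve should therefore lie below and to the left of the cisplatin curve, with the lowest IC50, although the two may converge at high doses as viability approaches zero. Free porphyrin will probably give the shallowest decline, with its exact position depending on uptake and light dose. The expected potency order is nanoparticles, then cisplatin, then free porphyrin.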